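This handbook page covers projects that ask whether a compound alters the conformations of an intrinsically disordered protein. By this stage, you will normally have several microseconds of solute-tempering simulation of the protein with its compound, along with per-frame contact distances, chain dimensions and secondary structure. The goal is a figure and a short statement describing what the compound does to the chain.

1. Run the protein without compound, matching force field, box, temperature ladder and length. Unbound frames make an unreliable substitute, because they can be roughly 1 Å too expanded even after passing convergence checks.
2. Subtract that run's mean radius of gyration from the bound mean, adding blocking errors in quadrature. This measures the change on binding.
3. Check unbound frames against the same reference, since any mismatch is hard to predict and may explain all apparent compaction.
4. Compare joint size and helicity distributions too, because compact helical states can grow at constant mean size.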